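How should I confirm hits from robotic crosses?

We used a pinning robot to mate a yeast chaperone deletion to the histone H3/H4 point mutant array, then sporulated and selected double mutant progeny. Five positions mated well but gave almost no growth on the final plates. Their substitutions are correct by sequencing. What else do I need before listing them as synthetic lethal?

Most people would repin those five, but that reuses the same stocks. A library strain that has become diploid still mates, and the resulting triploid yields mostly dead spores, which a plate scanner can score as an interaction.

Before crossing again, run flow cytometry for DNA content against known haploids and diploids. Then integrate each allele, and a wild-type control, into a fresh haploid, because even strong phenotypes can change on rebuilding. Cross several independent, ploidy-checked isolates to your deletion and dissect tetrads. Report synthetic lethality only where death specifically follows the double mutant genotype.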